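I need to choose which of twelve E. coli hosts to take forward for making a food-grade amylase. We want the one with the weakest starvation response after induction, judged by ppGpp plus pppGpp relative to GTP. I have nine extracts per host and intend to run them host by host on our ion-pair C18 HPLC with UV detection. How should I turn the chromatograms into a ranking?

Most people would rank the integrated ratios directly, but that could reward whichever hosts run last. Within 30–50 injections, ppGpp can split and be undercounted, probably through metal buildup, while GTP still looks acceptable.

On a column rated for pH 8, start by washing every 20–25 injections with 50 mM EDTA, pH 8.0, bracketed by 5% acetonitrile rinses. Re-equilibrate, and verify the interval with a ppGpp standard. Then check extracts spiked at expected levels. If either alarmone remains unmeasurable, quantify both by separate anion exchange before choosing a host.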